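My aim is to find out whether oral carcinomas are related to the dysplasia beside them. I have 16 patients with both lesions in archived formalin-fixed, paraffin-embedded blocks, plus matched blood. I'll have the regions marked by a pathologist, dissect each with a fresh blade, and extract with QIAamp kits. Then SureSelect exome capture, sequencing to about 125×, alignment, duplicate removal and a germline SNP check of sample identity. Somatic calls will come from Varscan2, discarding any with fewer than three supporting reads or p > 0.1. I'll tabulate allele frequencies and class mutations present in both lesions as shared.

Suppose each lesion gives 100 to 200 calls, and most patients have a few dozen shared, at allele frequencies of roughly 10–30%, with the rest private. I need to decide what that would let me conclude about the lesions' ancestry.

Formalin causes false C>T calls, and my three-read threshold will admit some. Could they mimic sharing? Damage is largely scattered and usually appears at low allele frequencies. Two random sets of 200 calls across roughly 40 million bases would share far less than one site, even allowing for a CpG preference. My few dozen matches, each with roughly 12–38 supporting reads, are well beyond that, and matched blood filters out inherited variants.

I could conclude that, in most patients, carcinoma and dysplasia descend from a common ancestral clone. Private calls are consistent with later divergence, although artefacts may inflate their number. Shared ancestry would not establish that the sampled dysplasia directly became the carcinoma.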